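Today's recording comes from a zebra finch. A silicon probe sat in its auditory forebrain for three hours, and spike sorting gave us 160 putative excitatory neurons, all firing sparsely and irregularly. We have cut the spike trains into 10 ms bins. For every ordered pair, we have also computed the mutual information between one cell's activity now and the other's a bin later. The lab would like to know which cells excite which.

You may want to circle the biggest scores and call them synapses. But information rewards any prediction, including "when I fire, you stay quiet." Even among excitatory cells, such pairs can crowd the top ranks, and most are unconnected. Transfer entropy rewards them too.

So count four outcomes for each pair, source now and target next: both fire, n11; neither fires, n00; source only, n10; target only, n01. The sign of n11·n00 − n10·n01 is the sign of their correlation. See what fraction of your top scorers are negative, then keep only positive pairs. Don't call the rest inhibitory, since missing excitation can look the same.

Where negatives are plentiful, this can yield several times more connections at equal precision, a bigger gain than subtracting background coordination. Where they are rare, expect little.

One caution before you delete anything: a real synapse can look negative at the wrong lag. With precise timing and varied delays, first scan lags in roughly 1 ms bins and read the sign at each pair's cross-correlation peak. That combination is untested, so try it on simulated finch-like activity with known wiring.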